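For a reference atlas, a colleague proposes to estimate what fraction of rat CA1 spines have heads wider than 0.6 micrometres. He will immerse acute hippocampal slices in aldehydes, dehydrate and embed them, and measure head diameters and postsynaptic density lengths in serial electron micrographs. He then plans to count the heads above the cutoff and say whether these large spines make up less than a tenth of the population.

An absolute cutoff makes this count sensitive to preparation. In acute mouse cortical slices, fixation and dehydration give heads roughly four-fifths as wide as high-pressure freezing gives, although postsynaptic density lengths are not detectably affected. A head measuring 0.5 micrometres would cross his cutoff on conversion to the frozen scale. Evidence from different labs is mixed, and in rat hippocampus this is a possibility to check.

He should count again with every head diameter multiplied by 1.22, leaving the densities untouched. If both fractions fall on the same side of a tenth, the raw analysis supports his claim, though the atlas should list both.

If they straddle it, he should fix half and freeze half of the tissue from several rats and measure head areas blind. Given a consistent shift in each rat's ratio of medians, he can find the area multiplier k that minimizes χ² between the distributions and multiply diameters by √k. This won't establish which preparation resembles living tissue. I recommend proceeding with the second count added.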